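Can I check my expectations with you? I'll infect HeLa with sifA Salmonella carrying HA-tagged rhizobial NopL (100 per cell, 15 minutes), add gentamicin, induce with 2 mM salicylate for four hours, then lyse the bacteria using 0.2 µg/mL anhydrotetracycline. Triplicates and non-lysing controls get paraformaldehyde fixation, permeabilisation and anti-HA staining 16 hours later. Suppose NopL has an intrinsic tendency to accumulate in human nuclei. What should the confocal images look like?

You should see HA staining concentrated in the nuclei of infected cells in the lysed samples, with weaker cytoplasmic signal. In the non-lysing controls, any HA signal should be mostly associated with bacteria, leaving the nuclei largely dark.

I get there by following the protein. Salicylate loads the bacteria with NopL, the sifA mutation destabilises their vacuole so that many reach the cytosol, and anhydrotetracycline then triggers release. Sixteen hours is ample for nuclear accumulation, which usually takes minutes to hours. Brightness will vary with bacterial load, uninfected neighbours should be negative, and you may see a few cytoplasmic spots from unlysed bacteria or debris.

I do wonder whether the infection itself could rearrange NopL, since the cells also receive Salmonella effectors and bacterial contents. The controls share the infection, though not the lysis. But to change this prediction, those insults would have to shut down nuclear import or trap most of the NopL elsewhere, across much of the infected population. Salmonella effectors mainly alter actin, membrane traffic and particular signalling pathways, and infected cells continue importing nuclear proteins. Leaky nuclear envelopes would tend to even out a soluble protein, rather than concentrate it. Some heavily infected cells may round up and die, but they are easy to recognise.

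So I would expect the same picture in all three replicates: well-spread, infected cells with nuclei clearly brighter than their cytoplasm.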